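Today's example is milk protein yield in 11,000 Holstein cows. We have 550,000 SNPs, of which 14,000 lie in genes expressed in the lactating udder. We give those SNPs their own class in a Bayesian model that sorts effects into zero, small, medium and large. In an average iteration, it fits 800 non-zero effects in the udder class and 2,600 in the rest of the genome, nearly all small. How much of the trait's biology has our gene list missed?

The usual answer counts those 2,600 as overlooked polygenic signal, but a model like BayesRC can produce them even when the list contains every causal variant. Tiny effects are hard to locate, and the huge remainder offers many substitutes in linkage disequilibrium with them. Given a few thousand causal variants, anything from a couple of hundred to a few thousand effects may leak out. That range rests on limited cattle simulations, so you cannot subtract it as a correction.

Instead, simulate protein yields on these cows' genotypes, keeping the heritability, sample size and class sizes. First put every causal variant in the udder class. Then move increasing fractions outside, refitting several replicates each time. Tabulate mean counts by class and effect size across independent chains, and report every scenario that reproduces our real table.

If the all-inside scenario matches, our counts cannot establish that anything was missed, although they do not prove the list complete. If only scenarios with outside causes match, we have evidence of missed signal. Until then, we could be seeing leakage, biology or both.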